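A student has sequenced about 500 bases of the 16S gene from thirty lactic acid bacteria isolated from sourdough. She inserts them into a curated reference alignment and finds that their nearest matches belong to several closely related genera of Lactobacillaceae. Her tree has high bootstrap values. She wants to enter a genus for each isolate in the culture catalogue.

**1. What should she do above all?**

She should strip the gaps and realign references and isolates together with MAFFT, including near-full-length cultured representatives of every neighbouring genus. Where few bases separate genera, small database alignment errors can distort groups and labels.

**2. Why are her bootstrap values insufficient?**

Bootstrapping resamples the existing alignment, including its mistakes.

**3. When can she enter a genus?**

She can when the realigned group remains supported with both long and trimmed references. Otherwise, she enters the family. Her database may prove sound, since evidence for this problem comes from freshwater Comamonadaceae.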